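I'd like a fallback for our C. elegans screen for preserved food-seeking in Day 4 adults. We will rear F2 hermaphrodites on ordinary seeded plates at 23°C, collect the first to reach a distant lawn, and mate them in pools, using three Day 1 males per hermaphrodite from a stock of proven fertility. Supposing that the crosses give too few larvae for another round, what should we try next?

The males would normally get the blame, but yours will be young, fertile and in excess.

That leaves the mothers, who are being asked to breed late in life. When an aged parent is the limit, improving conditions at mating can do only so much, and it is worth looking back at how that parent was raised. This includes treatments ruled out because they suppress reproduction, since their effects after withdrawal may be different.

In your screen, adding still more males might accomplish little while candidates continued to disappear. Selecting younger animals would ease breeding, but would sacrifice the decline you want to study.

Try a pulse of FUdR, and preferably try it before the first round. Given briefly at the start of adulthood, it can yield more offspring from mated Day 4 hermaphrodites than males alone achieve. Apply 25 µM at 48 hours after egg preparation, wash onto seeded, drug-free plates at 72 hours, and select and mate at 144 hours as planned. It has to be scheduled in advance, so it offers no rescue for a cohort that is already old.

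Why it works is unknown, and the evidence is modest. Run pulsed and untreated wild type, each with and without males, and let the viable brood counts and the share of fertile mothers determine your pool size.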